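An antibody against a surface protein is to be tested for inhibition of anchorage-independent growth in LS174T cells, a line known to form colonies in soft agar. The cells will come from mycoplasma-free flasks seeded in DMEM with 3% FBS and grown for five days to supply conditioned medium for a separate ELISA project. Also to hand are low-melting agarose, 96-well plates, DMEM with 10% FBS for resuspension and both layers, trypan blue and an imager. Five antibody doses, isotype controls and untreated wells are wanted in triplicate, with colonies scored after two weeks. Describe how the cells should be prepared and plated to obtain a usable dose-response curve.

Five days in 3% FBS suits the collection of conditioned medium, but it leaves these cells in reduced serum and probably in depleted, acidic medium, possibly at high density. Soft agar then asks each one to proliferate alone and without attachment. The line's known ability to form colonies does not guarantee that cells in this condition will do so efficiently.

Would trypan blue catch the problem? It reports membrane integrity, so arrested or stressed cells can pass while cloning poorly. Resuspending in 10% FBS restores serum, but recovery would have to occur after embedding, during antibody exposure. Stress might also alter the surface target. Untreated and isotype wells cannot rescue the curve if they contain too few colonies, and that failure would take two weeks to emerge. A recovery passage costs only days.

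Mycoplasma is already excluded, and low-melting agarose avoids heat injury when used at 37°C. LS174T does tend to clump, though, so aggregates could later be mistaken for colonies.

I would therefore collect the conditioned medium, reseed the cells in DMEM with 10% FBS, and grow them for one or two passages. Harvest them while actively dividing, at about 60 to 70% confluence. Dissociate them thoroughly to single cells, passing them through a 40 µm strainer, and count with trypan blue.

Set 50 µL of 0.6% agarose in complete medium in each inner well, filling the perimeter with sterile buffer. Add about 1,000 viable cells in 75 µL of 0.35% agarose at 37°C, containing the appropriate treatment, and let it gel before incubation. Plate the five doses, spaced logarithmically, with matched isotype controls and untreated wells in triplicate from one suspension.

Overlay with complete medium containing the same antibody concentrations and replace it gently every three or four days. At two weeks, image through the gel, count colonies above one fixed size threshold, and fit counts relative to untreated wells against log dose, with the isotype results alongside.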